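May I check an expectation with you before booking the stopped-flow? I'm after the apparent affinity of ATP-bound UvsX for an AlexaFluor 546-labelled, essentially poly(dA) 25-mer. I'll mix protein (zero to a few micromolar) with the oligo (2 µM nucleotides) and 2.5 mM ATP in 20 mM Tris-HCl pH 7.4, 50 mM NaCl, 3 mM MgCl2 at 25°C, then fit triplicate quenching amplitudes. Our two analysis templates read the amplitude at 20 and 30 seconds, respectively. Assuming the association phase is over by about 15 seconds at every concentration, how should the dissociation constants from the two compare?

Once association is complete, both templates sample the same plateau, so they can only disagree if something changes appreciably between 20 and 30 seconds.

The main candidate is ATP hydrolysis, because UvsX is a brisk DNA-dependent ATPase and its ADP-bound form holds DNA less tightly. At about four nucleotides per monomer, your oligo accommodates 0.5 µM protein. Allowing roughly four turnovers per second, which is probably generous on a short poly(dA) strand, you would consume about 40 µM ATP by 20 seconds and 60 µM by 30 seconds. The extra ten seconds therefore cost under 1% of your 2.5 mM supply, and ATP still exceeds its products about fortyfold. Separating the fits would require a substantial change in nucleotide occupancy over that interval, which is unlikely with so little conversion. Individual subunits will pass through the ADP state, but that cycling is part of the same steady state at both times. It is a reason to call the constant apparent, as you already do.

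Photobleaching or slow drift could also alter the later amplitude. AlexaFluor 546 is fairly photostable, though, and ten more seconds of ordinary illumination should change little compared with the binding quench. Your zero-protein trace will show this directly.

You should get the same apparent dissociation constant from both templates, within fitting error. Either read time is fine, so choose one, use it throughout and report the result as the apparent affinity in the presence of 2.5 mM ATP.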